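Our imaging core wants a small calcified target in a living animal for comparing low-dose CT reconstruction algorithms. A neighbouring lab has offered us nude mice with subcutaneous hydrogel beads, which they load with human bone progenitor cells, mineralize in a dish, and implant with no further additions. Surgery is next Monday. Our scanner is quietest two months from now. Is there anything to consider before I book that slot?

Rebook your scans for the first three weeks after surgery. Without an osteoinductive factor, beads like these can lose their mineral, leaving little or none from about week 5. At two months, every algorithm might fail simply because the target has resorbed. A bright scan before implantation does not show that it will persist. This window is only loosely established, so confirm each bead with a standard-dose scan at every session. If only the later slot is possible, ask the lab to add BMP-2 at implantation so that lasting bone forms.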